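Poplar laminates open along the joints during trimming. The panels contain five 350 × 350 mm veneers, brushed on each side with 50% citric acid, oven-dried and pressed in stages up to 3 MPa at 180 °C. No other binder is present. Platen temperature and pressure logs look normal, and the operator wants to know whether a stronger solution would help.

Suspect the paired coatings before adding acid. With this binder, two equally treated surfaces can separate badly, whereas treated poplar bonds well to bare poplar. Using fresh veneers, apply 134 g/m² of the same solution, about 16.4 g, to one face of four sheets. Mark and dry them, stack them marks upward under an untreated fifth, and press as before. If gaps persist, look for inverted sheets or solution on the undersides. The evidence is qualitative and the mechanism unproven, so verify that dry shear now reaches 1 N/mm².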